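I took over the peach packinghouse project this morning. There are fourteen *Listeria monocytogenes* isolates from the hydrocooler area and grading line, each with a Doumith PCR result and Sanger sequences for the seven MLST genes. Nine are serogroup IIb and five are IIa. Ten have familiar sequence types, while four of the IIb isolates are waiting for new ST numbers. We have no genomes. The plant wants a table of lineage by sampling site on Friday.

I could fill the table quickly by calling IIb lineage I and IIa lineage II, but that assumes lineages III and IV have been excluded, and this PCR cannot exclude them. Some lineage III strains carry ORF2819, the marker behind a IIb call. Since lineage III can be common in fruit packinghouses, those four new types could inflate my lineage I count. Another gel would tell me nothing, because the marker really is there.

Here is what I need to do.

1. I will look up the known lineages of the ten isolates with established STs. They need no tree.
2. I will compare the other four profiles with the MLST database. Any that shares six of seven alleles with a member of an established clonal complex joins that complex and normally takes its lineage. Any that differs from every known ST at two or more loci is a singleton and needs placement.
3. For singletons, I will concatenate the seven sequences in a fixed order, align them with references from all four lineages, and build a neighbor-joining tree. Core-genome MLST distances would be preferable, but this works with what I have.
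4. I will assign a lineage only where an isolate clearly clusters with its references. Weak support or disagreement among loci means sending it for genome sequencing.
5. I will compare each assignment with the serogroup. In a conflict, the tree decides, and the PCR pattern stays in its own column with no serotype inferred.

Anything unresolved on Friday goes in as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

I should not overcorrect, either. IIb still usually means lineage I, and novelty does not prove lineage III. Evidence on how often the mismatch occurs is thin, so only placing these isolates will tell me about this plant.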